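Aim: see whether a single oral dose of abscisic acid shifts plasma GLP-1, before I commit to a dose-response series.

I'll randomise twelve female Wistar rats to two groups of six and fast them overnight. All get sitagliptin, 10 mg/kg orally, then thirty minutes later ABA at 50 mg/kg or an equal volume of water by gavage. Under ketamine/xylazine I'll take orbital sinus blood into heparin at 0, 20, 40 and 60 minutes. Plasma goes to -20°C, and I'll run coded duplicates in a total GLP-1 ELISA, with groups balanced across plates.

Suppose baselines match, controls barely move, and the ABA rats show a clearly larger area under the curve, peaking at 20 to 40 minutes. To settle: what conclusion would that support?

Let's follow the rat. She is fasted, so her L cells are fairly quiet. Sitagliptin then inhibits DPP-4, and half an hour later her stomach receives ABA or water. She spends the sampling hour anaesthetised and is bled four times.

Is her gut still able to respond? Xylazine slows gastric emptying, suppresses insulin and raises glucose, and it may dampen GLP-1 release. Sitagliptin can also restrain secretion through feedback from intact GLP-1. Both groups experience these effects, along with the bleeding, and they would more readily hide or delay a response than create one. With flat controls and a clear rise after ABA, they mainly limit how far we extrapolate its size and timing.

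Could she be responding simply to an acidic drink? We are giving about 0.19 mmol/kg, or roughly 40 to 50 micromoles of weak acid per rat. That is a modest load for a stomach that already secretes hydrochloric acid, with negligible calories and little osmotic effect. It is unlikely to explain a clear rise. Meanwhile, our total assay detects both intact and DPP-4-cleaved peptide, so cleavage in the tube won't manufacture a group difference.

We can therefore conclude that a single oral 50 mg/kg dose of ABA raises plasma total GLP-1 relative to water in fasted, sitagliptin-treated, anaesthetised female rats. Increased secretion is the likeliest explanation, although we haven't shown direct action on L cells or an effect in conscious rats without sitagliptin. That is enough to justify the dose-response series.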